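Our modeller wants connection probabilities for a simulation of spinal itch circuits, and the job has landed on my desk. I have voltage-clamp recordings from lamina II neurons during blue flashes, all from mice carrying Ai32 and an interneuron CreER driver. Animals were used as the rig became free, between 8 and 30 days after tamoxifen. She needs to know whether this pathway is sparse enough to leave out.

Dividing responders by all recorded cells could delete a real pathway from her model. Around a week after induction, photocurrent may be only about 10 pA. With ΔV ≈ I × R × (1 − exp(−t/τ)), a 5 ms flash, 1 GΩ resistance and a 30 ms time constant give roughly 1.5 mV. Those interneurons would hardly fire.

So I will first sort recordings by days since tamoxifen and base the estimate on animals that waited at least three weeks. Earlier blanks are uninterpretable.

That cutoff rests on a single driver, so I need to check ours. I will plot labelled cells' peak photocurrent, measured at −70 mV with 500 ms steps, against the interval. I also need spike probability and jitter from rest at 0.1, 2 and 10 Hz under our mapping light, because even long-standing expression does not guarantee following.

Only intervals and rates with dependable spiking will enter the estimate. If none qualify, I will tell her the probability is unknown and record again at 0.1 Hz after a longer wait.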